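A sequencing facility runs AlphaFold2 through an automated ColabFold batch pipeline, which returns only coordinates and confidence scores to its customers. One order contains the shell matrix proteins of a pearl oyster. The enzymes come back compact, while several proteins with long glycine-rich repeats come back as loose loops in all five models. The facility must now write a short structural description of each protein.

Before describing those loops, retrieve the alignments and count the non-gap sequences at every residue. A batch pipeline using the default MMseqs2 search has the same weakness as the notebook: it can leave low-complexity repeats almost unaligned, and AlphaFold2 then tends to draw coil. All five models inherit that gap.

Send proteins with poorly covered repeats through a second route.

1. Make fragments below about 1,000 residues, with domains intact and repeats unmasked.
2. Run Jackhmmer against UniRef90, small BFD and MGnify, and merge the hits. It can recover hundreds of times more sequences.
3. Filter initially at 50% query coverage and 20% identity, and confirm that the repeats gained depth.
4. Predict five models with eight ensemble passes, and relax them with Amber.

If one topology recurs across models and independent runs, describe it as an alignment-dependent candidate that needs experimental testing. Supply depth and pLDDT per domain for both searches. Evidence for this route is limited, so compare the searches protein by protein. Some repeats really are disordered.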